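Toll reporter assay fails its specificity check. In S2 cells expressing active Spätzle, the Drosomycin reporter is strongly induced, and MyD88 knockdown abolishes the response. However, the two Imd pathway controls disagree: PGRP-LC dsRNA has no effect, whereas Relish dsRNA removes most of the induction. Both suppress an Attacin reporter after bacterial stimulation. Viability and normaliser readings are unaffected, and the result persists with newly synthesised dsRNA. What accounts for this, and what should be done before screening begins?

Most likely the assay is fine and Relish is the wrong specificity control. In S2 cells, Spätzle-induced Drosomycin reporter activity can require Relish as well as Dorsal, with little need for Dif or upstream Imd components. The two factors may cooperate at the promoter. MyD88 dependence, together with no effect from a demonstrably functional PGRP-LC dsRNA, argues that the signal does come through Toll.

The Relish requirement may not hold in every S2 stock, so confirm it in yours. The main alternative is an off-target effect, which resynthesis from the same template would preserve. Test two non-overlapping Relish dsRNAs outside the Rel homology domain, alongside Imd, Dredd and Kenny dsRNAs, with and without Spätzle, checking that each suppresses the Attacin response to bacteria. Measure Relish, Dif, dorsal and endogenous Drosomycin by qPCR.

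If only the original dsRNA inhibits Drosomycin, replace it. If all Relish dsRNAs inhibit, accept a real contribution. If Imd, Dredd and Kenny also matter, basal Imd signalling is feeding in, so test PGRP-LE knockdown and try fresh cells and endotoxin-free plasmid preps, which should carry less peptidoglycan. If endogenous Drosomycin is spared, check the reporter's promoter fragment.

Provided Imd knockdown is neutral, go ahead with MyD88 as the positive control, GFP as the negative, and PGRP-LC or Imd for specificity. Expect some hits to act through Relish, and counterscreen against the Attacin reporter. Classify those affecting both as potentially shared regulators instead of discarding them. For hits that raise a reporter, co-silence MyD88 or Imd to see which pathway they need, since Relish dependence cannot settle that.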